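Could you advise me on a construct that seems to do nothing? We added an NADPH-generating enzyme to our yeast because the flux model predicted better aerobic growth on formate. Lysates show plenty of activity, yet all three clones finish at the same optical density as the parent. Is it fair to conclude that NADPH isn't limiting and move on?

Not yet. Formate inhibits respiration, and extra NADPH may raise reactive oxygen species (ROS) enough to cancel its own benefit. Models and lysates miss that cost.

Grow parent and clones with 10 mg/L butylated hydroxytoluene, an antioxidant, or matched solvent. Divide the treated engineered-to-parent biomass ratio by the untreated ratio. Keep the construct if the result convincingly exceeds one and treated clones beat the treated parent. Equal improvement means only general stress relief.

Results vary between labs, so measure ROS in your cultures. If they stay high despite treatment, the test is inconclusive.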